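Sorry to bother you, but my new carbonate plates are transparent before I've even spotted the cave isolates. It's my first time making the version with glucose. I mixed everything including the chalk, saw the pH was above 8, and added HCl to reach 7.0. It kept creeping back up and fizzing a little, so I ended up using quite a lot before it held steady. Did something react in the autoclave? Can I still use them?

The HCl dissolved your chalk before it reached the autoclave. The fizzing was carbon dioxide, and the pH only held once the carbonate was used up. It's an easy mistake, but you'll need fresh plates, as these have nothing left to clear.

Make the base without chalk or glucose, adjust it to pH 7.0, and autoclave. Sterilise the chalk separately as a slurry, and add it with sterile glucose at about 50 °C, typically to 3 to 5 g/l chalk and 10 g/l glucose. Don't adjust the pH again, since around 8 is normal with chalk present. If your base is a minimal medium, pour a matching sugar-free set too, since glucose can suppress clearing by cave Streptomyces on it.

Swirl between pours to keep the chalk suspended. The plates should set evenly milky, and a drop of dilute acid on a spare should leave a clear spot.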